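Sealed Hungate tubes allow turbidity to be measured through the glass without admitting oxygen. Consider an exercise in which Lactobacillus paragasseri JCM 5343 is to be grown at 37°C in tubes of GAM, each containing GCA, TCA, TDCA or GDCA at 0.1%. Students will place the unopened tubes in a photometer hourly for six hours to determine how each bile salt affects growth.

A photometer cannot reveal whether broth still flows. Anecdotal evidence indicates that 0.1% GDCA progressively solidifies GAM, whereas the other three salts are usable at that level. Beforehand, incubate tubes with 0, 0.05% and 0.1% GDCA and the other salts at 0.1%, with and without cells, and tilt them hourly for six hours. If a required dose thickens, a five-day growth endpoint on MRS agar can replace the curve. For this exercise, use 0.05% GDCA unless 0.1% remains fluid, go lower if both thicken, and record any unequal doses with the results.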